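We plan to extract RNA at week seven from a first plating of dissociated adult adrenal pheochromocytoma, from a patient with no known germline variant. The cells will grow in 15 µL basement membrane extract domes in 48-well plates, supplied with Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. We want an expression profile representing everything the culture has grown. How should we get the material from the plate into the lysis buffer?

Most people would aspirate the medium and lift out the dome. But organoids in these cultures emerge outside it, from roughly two weeks or later, while cells inside often contract into a dense cluster. Therefore,

total RNA = RNA inside the dome + RNA outside it.

Lifting the dome captures only the first term, so the profile could largely describe the cluster.

To capture both, feed gently from a clear spot, then scan the whole well before harvest, counting organoids and clusters separately. Save the medium, rinse the floor, dissolve the dome and rescan for leftovers. Pellet and lyse both fractions together.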